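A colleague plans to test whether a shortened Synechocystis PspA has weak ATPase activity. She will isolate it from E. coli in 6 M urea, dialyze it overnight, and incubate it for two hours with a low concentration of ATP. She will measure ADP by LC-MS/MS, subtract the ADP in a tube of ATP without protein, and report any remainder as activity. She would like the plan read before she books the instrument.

The plan needs protein incubated without ATP. Refolded PspA can show traces of ADP and ATP when none was supplied. Her blank covers only spontaneous breakdown, so such traces would end up reported as activity.

She should carry an untreated portion of the same batch through every step. She should also extract and inject plain buffer between reactions to catch contamination or carryover from them.

Beforehand, she should use fresh reagents to extract replicates of buffer and two amounts of untreated protein. These follow a clean solvent injection and precede all standards and reactions. Trace spikes added afterward must be visible, or she needs better sensitivity and another run.

Peaks in the blanks call for cleanup and a repeat. Empty unspiked extracts mean the batch needs no correction. Peaks above the blanks that increase with protein show that the preparation contains nucleotide, from whatever source, and every batch then needs measuring. If the amount matters, she can start by trying subtraction per mole of protein to obtain net ADP gain. I recommend booking once these samples are added.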